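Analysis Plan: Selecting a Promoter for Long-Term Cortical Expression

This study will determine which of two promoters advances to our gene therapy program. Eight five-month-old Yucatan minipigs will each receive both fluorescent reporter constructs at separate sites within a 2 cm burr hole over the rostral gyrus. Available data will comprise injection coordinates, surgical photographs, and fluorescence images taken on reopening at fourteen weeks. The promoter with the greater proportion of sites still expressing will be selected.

Both constructs will be injected in the medial half of the opening, alternating their front-to-back order between animals. Skull remodeling buries lateral cortex over this interval while medial cortex stays visible, so a laterally placed promoter could falsely appear silenced. Undetected sites will be traced by their vessels and uncovered by extending the lateral rim before scoring. Any still covered will be coded as missing, never as negative. Because the displacement has not been quantified, rim distances from both surgeries will be reported alongside the promoter ranking.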